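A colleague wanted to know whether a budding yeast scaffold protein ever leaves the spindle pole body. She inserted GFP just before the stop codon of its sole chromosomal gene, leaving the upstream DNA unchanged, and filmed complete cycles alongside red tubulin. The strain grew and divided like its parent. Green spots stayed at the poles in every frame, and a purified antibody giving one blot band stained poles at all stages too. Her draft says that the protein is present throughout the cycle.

Her conclusion is sound. Apparent permanence deserves suspicion when it rests on an overexpressed fusion and an antibody without genetic validation. Surplus protein can linger at the pole, and an antibody can bind a permanent neighbor, so two errors can produce one picture.

Here, however, the fusion is made from the only copy of the gene under its own promoter. There is no added expression to prolong its stay, the cells are healthy, and the movies follow whole cycles. The claim would stand even without the antibody, and continuous residence is unsurprising for a structural protein.

She should proceed with ordinary quantification. She can track the poles in the tubulin channel, subtract local background from the green signal and align the traces at anaphase onset. The figure should give means, standard deviations and cell numbers, and its legend should state the frame interval and how the strain was made. The staining can appear as a supporting panel, and her sentence can stay as written.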